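In a pooled *Streptococcus pneumoniae* CRISPRi gene-knockdown library, log2 fold changes do not scale linearly between conditions grown for 7 and 14 generations. Exponential growth predicts that doubling the generations doubles each guide's log2 fold change (induced versus uninduced). Simply dividing by generations would therefore leave differences that could be mistaken for condition-specific gene requirements.

One possible cause is that library composition shifts with duration and biases relative counts. However, medium and handling also differ between these conditions, so the mismatch could reflect real biology.

Whether other CRISPRi libraries, transposon screens or mammalian CRISPR screens behave this way isn't established, so check whenever doublings differ. No duration correction is needed for induced versus uninduced samples from the same harvest, conditions with matched generations and handling, or individual growth curves.

Match generations when you can. With existing data, plot each guide's long-screen fold change against its short-screen value, marking guides with near-zero counts.

- If the line is straight, with slope near the generation ratio, divide by generations.
- If it bends only near zero counts, treat those guides' values as bounds and scale the rest.
- Otherwise, harvest one medium at both durations, keeping handling alike. If the mismatch vanishes, suspect a medium or handling effect and do not normalize it away. If it persists, rerun with matched generations or try cyclic LOESS, which aligns samples along smooth curves.

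LOESS is workable but not known to outperform alternatives. It assumes that most guides behave alike across conditions, so it can erase real global differences. Try this adaptation first, although its accuracy isn't established:

1. Convert counts to counts per million. Average each condition's uninduced replicates to get each guide's baseline, b, dropping poorly covered guides.
2. Estimate each strain's doublings as n = m + log2((x + 0.5)/b), where x is its induced abundance and m is the culture's generation number.
3. Build a matrix N of these values, with guides as rows and all induced samples as columns. Obtain corrected values, n*, using limma's normalizeBetweenArrays(N, method="cyclicloess").
4. Rebuild induced counts as b × 2^(n* − m), rescale to each sample's original total, and round. Leave uninduced counts raw.
5. Replot the fold changes and fit DESeq2 with ~ condition * exposure. If the slope is near one, as expected, code exposure as induced/uninduced to avoid correcting twice. Otherwise, use generations of induction (zero when uninduced), centered and scaled.
6. Test interactions with lfcThreshold=1 and alpha=0.05, noting that the threshold's units depend on how exposure is coded.

Accept a hit that depends on this correction only after confirming it with individual mutants or a generation-matched screen.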